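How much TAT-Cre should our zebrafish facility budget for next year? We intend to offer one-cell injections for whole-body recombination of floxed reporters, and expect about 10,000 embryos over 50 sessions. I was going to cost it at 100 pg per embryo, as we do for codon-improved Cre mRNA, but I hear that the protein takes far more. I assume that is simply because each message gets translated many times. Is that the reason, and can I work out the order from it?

Budget for 2 ng per embryo, twenty times your figure. At 100 pg, TAT-Cre gives no detectable recombination, and at 0.5 ng you get mostly mosaics. Around 1 ng, roughly two thirds of carriers end up healthy and fully converted. These masses are nominal, and the true requirement might be double, hence 2 ng.

Low doses fail because they deliver too little Cre. Your explanation for the gap between the reagents is plausible, since a message keeps making enzyme while injected protein gets no replacement. I would treat it as a hypothesis, though, and base the order on a titration.

1. Buy a small amount first, concentrated enough to prepare 2.5 µg/µL. Another preparation or reporter may shift the dose.
2. Calibrate 2 nL drops. Prepare 0.25, 0.5, 1 and 2.5 µg/µL to deliver 0.5, 1, 2 and 5 ng.
3. Split one clutch among these doses and a mock injection. Inject the cell itself, as filling the chorion gives no detectable conversion even with the TAT tag.
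4. Score health on day 1 and conversion on day 4. Require loss of the original colour, because mosaics show the new one too. Test a few larvae by PCR for the unrecombined allele.
5. Adopt the dose giving the most healthy, fully converted larvae. Avoid 10 ng as a routine setting, since about half the embryos die or are malformed, against roughly a quarter of controls.
6. Calculate consumption. At 2 ng each, 10,000 embryos receive 20 µg, but you also pay for what stays in the needle. If each session uses a 3 µL aliquot at 1 µg/µL, 50 sessions consume 150 µg, including the injected protein.

With aliquots of that size, put 150 µg plus pilot material in the budget, and place the bulk order once the titration has fixed your concentration.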